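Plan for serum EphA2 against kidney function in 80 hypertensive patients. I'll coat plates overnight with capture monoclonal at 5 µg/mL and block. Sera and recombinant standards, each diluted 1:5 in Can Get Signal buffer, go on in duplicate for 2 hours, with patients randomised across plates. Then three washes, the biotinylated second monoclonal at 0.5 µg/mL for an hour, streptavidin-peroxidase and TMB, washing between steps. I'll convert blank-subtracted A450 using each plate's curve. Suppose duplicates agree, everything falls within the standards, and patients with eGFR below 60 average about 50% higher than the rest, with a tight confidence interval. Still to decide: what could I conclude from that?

Your A450 measures peroxidase retained in the well, which should mean molecules that bridge the two monoclonals. In serum, that will probably be mostly shed EphA2 ectodomain. Serum components could weaken or enhance this binding relative to the recombinant standard, even with both diluted in the same buffer. However, a shared proportional error cancels in the group comparison: if you recover 70% in everyone, a 50% difference is still 50%. To create your result, recovery would have to be about one and a half times as high in the low-eGFR group. Kidney impairment does change serum composition, but a differential effect that large is unlikely after fivefold dilution, particularly as the serum is washed away before the detection antibody and enzyme arrive.

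If there were no EphA2 at all, heterophilic antibodies or rheumatoid factor could still bridge the monoclonals, giving agreeing duplicates that a buffer blank would not correct. Substantial interference of this kind usually affects a minority of sera and produces scattered high values. It would have to be both common and concentrated in the low-eGFR patients to produce a precisely estimated group shift, and nothing here suggests that. Without a real EphA2 difference, I would expect overlapping groups with perhaps a few outliers. Randomising across plates also makes plate effects an unlikely explanation.

You could conclude that, among these hypertensive patients, serum EphA2 is about 50% higher in those with eGFR below 60. Absolute concentrations are relative to your recombinant standard, and spike recovery and serial dilution in a few sera from each group would support quoting them. The finding is a cross-sectional association, so check how much remains after adjusting for age and diabetes. It doesn't establish whether the rise reflects greater shedding or reduced renal clearance, or whether EphA2 contributes to or predicts kidney decline.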